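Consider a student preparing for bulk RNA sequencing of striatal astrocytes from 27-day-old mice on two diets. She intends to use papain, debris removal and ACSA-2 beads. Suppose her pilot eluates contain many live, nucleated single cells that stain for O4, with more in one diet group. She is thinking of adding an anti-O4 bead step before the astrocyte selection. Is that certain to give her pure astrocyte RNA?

No, although she should add it. Without it she would sequence a mixture of astrocytes and O4-positive cells, and the unequal proportions could pass for an effect of diet. In juvenile mouse forebrain, these cells can make up about a third of an ACSA-2 eluate, for reasons that are unknown.

Depletion removes most of the O4 signal and can bring purity to roughly 85%. Both figures rest on thin data and serve only for planning. The extra sort may lose astrocytes, and its effect on gene expression is not established. Myelin genes can still appear among the top hits, where they count as possible carry-over until located inside astrocytes.

After cleanup and Fc blocking, she should label with anti-O4 beads, pass the cells through a magnetic column, and run ACSA-2 selection on the flow-through. Beads could mask O4 staining, so she should split one suspension and compare astrocyte recovery, and Mag or Mog relative to an astrocyte marker by qPCR, with and without depletion.

If recovery is adequate and myelin transcripts fall, she should deplete both groups. Otherwise she should use fluorescence sorting.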